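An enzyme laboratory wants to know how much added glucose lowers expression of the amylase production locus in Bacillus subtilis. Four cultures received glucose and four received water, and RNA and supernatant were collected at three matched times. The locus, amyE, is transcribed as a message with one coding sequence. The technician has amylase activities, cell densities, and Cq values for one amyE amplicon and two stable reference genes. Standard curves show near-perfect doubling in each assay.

Begin with what an amplicon counts, which is the RNA spanning its own short stretch of sequence. That abundance reflects a balance between synthesis and decay. In an operon, internal starts, early stops and unequal decay can shift the balance differently for each gene, so a claim about the whole operon calls for measuring them all.

Here the message encodes one protein, and its gene is the subject of the question. There are no other members for the amplicon to misrepresent. The ordinary single-target calculation applies, and it follows from how PCR generates a Cq.

1. Let a be the abundance of amyE RNA, and let s be the sample's overall yield from extraction and reverse transcription. The reaction starts with an amount of template proportional to s × a.

2. Each cycle doubles the template until it reaches a fixed threshold. Therefore Cq = K − log2(s) − log2(a), where K is a constant for the assay.

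3. The references share the same s, and their abundance is stable. Subtracting their mean Cq removes the yield term, leaving ΔCq = C − log2(a), where C is another constant.

4. Subtracting between conditions removes C. Thus control ΔCq − glucose ΔCq = log2(a with glucose / a in controls). Raising two to this power gives the fold change, so a difference of −1 would mean half as much transcript.

5. Cultures vary independently, whereas repeated samples from one culture are related. Average the technical wells, then fit ΔCq against treatment, time and their interaction, with a random effect for culture. Take the treatment contrast and its confidence interval at each time.

6. Plot these beside amylase activity per cell. Secreted enzyme can outlast its message, so activity may respond later.

The resulting estimates answer the laboratory's question directly and can be reported as the effect of glucose on amyE expression.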